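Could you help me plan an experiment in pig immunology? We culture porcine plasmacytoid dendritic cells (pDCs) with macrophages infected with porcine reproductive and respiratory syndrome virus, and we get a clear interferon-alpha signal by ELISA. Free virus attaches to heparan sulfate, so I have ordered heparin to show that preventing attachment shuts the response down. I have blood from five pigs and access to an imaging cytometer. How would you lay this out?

Design it so that you can detect an increase as readily as a decrease. Your reasoning concerns free virions, whereas your pDCs meet whole cells. If virus sits in an intact surface matrix, heparin may fail to compete, and its many charges may help pDCs adhere. For HTLV-1, it can boost contacts and interferon with no evident change in transmission. The evidence is sparse and the mechanism unproven, so your virus needs its own test.

1. Find out whether sensing requires contact. Run direct co-cultures beside macrophage supernatant and cultures divided by a 0.4 µm transwell. If only direct mixing works, free-virus inhibition is a poor guide.
2. Stimulate pDCs with a soluble TLR7 agonist, both alone and with heparin, to check their health and any direct drug effect.
3. Combine roughly 20,000 pDCs with 20,000 infected macrophages across a heparin series that includes zero and 50 U/mL. Run the ELISA on medium taken at 20–24 hours, comparing within each pig and macrophage batch.
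4. Prepare matching wells with dye-labeled macrophages on low-adherence plastic. After 4–5 hours, collect gently, fix, and stain with a validated porcine pDC panel. Record around 8,000 events and confirm true contacts in the images.
5. Divide conjugates by the sum of conjugates, single pDCs and single infected macrophages. Keep the seeding ratio identical throughout.
6. If you can recover virus-bearing surface matrix, prepare it without heparin, since exposure during extraction may disrupt it. Then stimulate pDCs with it, with and without heparin. Enhancement here cannot be explained solely by cells pairing.
7. Assess transmission to permissive cells in separate wells, because interferon cannot stand in for it.
8. Include a specific inhibition control. The envelope's receptor-binding domain serves for HTLV-1, but you will need a blocker validated for your virus.

Extra conjugates and extra interferon, alongside a steady agonist response, would point to heparin promoting adhesion.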